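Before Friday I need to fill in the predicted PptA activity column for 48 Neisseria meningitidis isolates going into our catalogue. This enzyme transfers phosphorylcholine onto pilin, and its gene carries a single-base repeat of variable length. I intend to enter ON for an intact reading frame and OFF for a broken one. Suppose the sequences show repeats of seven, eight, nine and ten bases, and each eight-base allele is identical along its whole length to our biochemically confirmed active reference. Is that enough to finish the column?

I should use the reading frame as planned, entering ON for eight bases and OFF for seven, nine and ten.

The shortcut goes wrong when a collection includes an in-frame allele that does not deliver the modification. In meningococcal PptA, that happens with an eleven-base repeat, which keeps the frame but adds no detectable phosphorylcholine to pilin. Scoring such isolates ON makes the active count too high.

Looking down my list of lengths, though, I see only one that preserves the frame, and that is eight. Every copy of it matches an allele already proven active, so each ON entry rests on demonstrated function. The other three lengths are frameshifted, and OFF is the right call for them. Whatever mechanism accounts for the behaviour of eleven, it cannot affect a collection with no such allele in it.

The column asks for predicted enzyme activity, and these sequences supply that without any blots. I will fill in all 48 rows, give the active fraction as the number of eight-base isolates divided by 48, and send off the catalogue.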